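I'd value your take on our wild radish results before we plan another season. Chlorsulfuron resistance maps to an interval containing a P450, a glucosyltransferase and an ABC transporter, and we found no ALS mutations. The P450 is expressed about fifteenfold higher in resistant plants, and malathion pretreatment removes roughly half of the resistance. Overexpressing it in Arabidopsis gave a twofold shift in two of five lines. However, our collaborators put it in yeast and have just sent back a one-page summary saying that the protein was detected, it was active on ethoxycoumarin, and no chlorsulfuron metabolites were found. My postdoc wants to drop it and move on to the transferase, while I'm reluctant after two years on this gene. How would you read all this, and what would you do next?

I wouldn't drop the P450 on that summary. It remains your best candidate, though unproven. The mapping, expression and malathion results agree, but malathion inhibits many P450s, and a twofold shift in two of five lines is modest evidence.

Ethoxycoumarin turnover shows that the enzyme works, provided the empty vector was negative, but neither that nor detecting the protein shows that the assay could detect chlorsulfuron metabolism. Ask whether they used cells or microsomes, and which pH, reductase, allele, detection limit and positive control. Either format can miss activity. Chlorsulfuron is a weak acid, so poor uptake near neutral pH or efflux could give a false negative in intact cells. Microsomes can miss turnover that cells reveal, possibly because the incubation is shorter.

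I'd repeat it in microsomes with a plant reductase, 10 to 200 µM chlorsulfuron and 1 mM NADPH, using LC-MS. If that's negative, feed induced cultures for 24 hours before calling the enzyme inactive. Include empty vector and a known chlorsulfuron metabolizer such as wheat CYP71C6v1 in both formats. Meanwhile, check whether resistance tracks expression in your Arabidopsis lines, and compare metabolites in resistant and susceptible radish, with and without malathion. Include glucosides, since the hydroxylated product may be conjugated quickly.

Faster, malathion-sensitive oxidation would justify another season, ideally with recombinants or silencing. The transferase would normally need hydroxylation first, so both genes could contribute. Prioritize it if only conjugation differs, and the transporter if metabolism is unchanged.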